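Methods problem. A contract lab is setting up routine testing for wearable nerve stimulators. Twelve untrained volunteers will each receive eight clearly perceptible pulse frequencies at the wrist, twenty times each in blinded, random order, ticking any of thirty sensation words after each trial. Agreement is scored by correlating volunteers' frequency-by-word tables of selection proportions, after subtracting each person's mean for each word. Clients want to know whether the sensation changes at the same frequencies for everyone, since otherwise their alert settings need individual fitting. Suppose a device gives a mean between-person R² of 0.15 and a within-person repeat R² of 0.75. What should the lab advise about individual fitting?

Your repeat R² of 0.75 shows that each volunteer responds reproducibly, so noise cannot plausibly explain agreement as low as 0.15. Adaptation and expectation are also poor explanations, since blinded, random presentation spreads their effects across frequencies, and detection is not at issue when every stimulus is clearly perceptible.

The word list, however, brings each volunteer's vocabulary into the measurement. Suppose two people both feel a sharp change between the fourth and fifth frequencies. One switches from "tapping" to "buzzing", and the other from "pulsing" to "tingling". Each is highly repeatable and their transitions coincide exactly, yet their tables barely correlate because the changes fall in different columns. With untrained people choosing among thirty words, that could easily happen.

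Subtracting each person's mean for each word removes their overall fondness for it, but does not align one person's "buzzing" with another's "tingling". Your two numbers could therefore arise either from shared transitions described differently or from transitions at different frequencies, and those have opposite implications for your clients.

The existing data can separate them. For each volunteer, calculate the distance between the word profiles for every pair of frequencies. The resulting eight-by-eight table shows which frequencies that person describes alike and where the description changes, regardless of the words chosen. Compare these tables and their transition points between people, using the same comparison between each person's repeats as the benchmark. Transitions that agree about as well between people as within them would support common settings, within the limits of a twelve-person sample. Reproducibly different transitions would support fitting.

I would make no fitting recommendation until that reanalysis is done. Advising it on the strength of 0.15 carries a real risk of making clients pay to correct a difference in vocabulary.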